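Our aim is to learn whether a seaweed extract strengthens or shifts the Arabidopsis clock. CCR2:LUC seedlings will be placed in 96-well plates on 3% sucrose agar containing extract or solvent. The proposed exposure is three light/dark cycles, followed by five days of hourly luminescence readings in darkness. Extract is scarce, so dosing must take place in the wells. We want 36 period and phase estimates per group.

We will first establish how short the exposure can be, because cycles spent in wells can themselves damp subsequent rhythms and delay peaks by about an hour apiece. Since support for this comes from one laboratory, a pilot will give solvent controls zero, one, two or three cycles, all reaching the same age at recording. We will adopt the shortest stay compatible with dosing and use it for both groups. If three cycles remain necessary, we will provisionally allow for losing a quarter of fits by loading 48 seedlings per group, then adjust to the pilot's failure rate.

All traces will be fitted by FFT nonlinear least squares over one window covering at least three cycles. Phase will come from the second circadian peak. Robustness will be reported as percentage failure and as mean relative amplitude error (RAE), calculated as (sum of fitted RAEs + number of failures) / total seedlings. Omitting failures would make deteriorating groups look healthy.

If controls worsen with longer stays, earlier peaks or lower RAE with extract may partly reflect protection from that decline, and we will say so.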